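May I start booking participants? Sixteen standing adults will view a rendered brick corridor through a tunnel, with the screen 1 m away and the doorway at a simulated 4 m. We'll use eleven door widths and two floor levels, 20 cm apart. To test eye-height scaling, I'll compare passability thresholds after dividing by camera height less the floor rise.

You measure the top of your fraction in the observer, but take the bottom on trust from the software. Where perception departs from such a nominal value, the discrepancy gets blamed on the theory being tested.

People can see their eye level well away from a corridor's vanishing point, and lifting the floor can lift it too, an effect still unexplained. Subtracting the full 20 cm could thus exaggerate their loss of height and make scaling look weaker than it is.

Add one closing block before you book. With posture unchanged and the door at 90 cm, collect eight settings of a line to perceived eye level per person and floor, half descending and half ascending. At your distances, subjective eye height is four times the screen distance from that floor's doorway base to the mean setting. Divide each threshold by its own value, and present the result next to your planned ratio.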